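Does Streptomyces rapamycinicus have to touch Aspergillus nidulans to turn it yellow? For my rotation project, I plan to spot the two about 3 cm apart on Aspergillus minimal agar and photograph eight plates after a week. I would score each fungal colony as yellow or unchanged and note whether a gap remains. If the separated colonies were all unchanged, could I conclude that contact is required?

You would be ruling out a diffusible signal that exists. The bacterium secretes polaramycin B, which induces the pigment without contact. The yellow shows readily in thin mycelium on nutrient-free agar, whereas the thick colonies on minimal agar seem to make it much harder to spot.

Pour your plates with agar containing only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Cut two 15 mm wells on opposite sides. Fill one with Aspergillus minimal agar, supplemented as your strain requires, and the other with M79 agar. Put 1 µL of fungal spores at 5 × 10⁶/mL on the first and 1 µL of bacterial spores at 5 × 10⁸/mL on the second. Leave the bacterium off some plates so that you can see the fungus's own colour.

Incubate for seven days at 30°C, watching the edge nearest the bacterium. If it yellows while a gap remains and the fungus-only plates stay pale, score it as induction at a distance.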